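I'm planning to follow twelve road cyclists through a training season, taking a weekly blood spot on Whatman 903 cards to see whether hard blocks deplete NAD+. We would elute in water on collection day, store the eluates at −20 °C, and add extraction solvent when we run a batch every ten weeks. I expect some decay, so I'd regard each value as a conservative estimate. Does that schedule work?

It works if you move the solvent forward. Add 200 µL of acetonitrile per 100 µL of eluate on collection day, then freeze. Left in water for a couple of months, these eluates read from about half again to almost triple their original NAD+, so your values would not be conservative. Older tubes could mask depletion, while newer ones would look like a slump. Acetonitrile at thawing won't repair that. DMPK-B cards, kept at 4 °C, also avoid the rise, but with your 903 cards, add the solvent before freezing from week one.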